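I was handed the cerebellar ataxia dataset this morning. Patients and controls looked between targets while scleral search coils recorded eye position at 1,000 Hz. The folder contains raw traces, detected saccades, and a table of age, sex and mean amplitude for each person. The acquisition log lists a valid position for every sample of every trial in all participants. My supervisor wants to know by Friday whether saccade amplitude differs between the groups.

Could the recording itself make these groups look different? That happens when one group is tracked less well, as with restless patients on a slow video tracker. Gaps break up or remove saccades, especially long ones, and the measured average drops. With such data I would report a fit with each person's percentage of invalid samples as a covariate, even if everyone had passed exclusion.

Here, though, the log shows a valid position at every sample for everyone. No saccade can have been cut short by a gap. The percentage would be a column of zeros, with no slope to estimate, so the ordinary comparison is the right one.

I have one mean per person, which means I need no random intercept. I'll plot the amplitudes, fit `amplitude ~ group + age + sex`, and look over the residuals. On Friday I'll give my supervisor the group estimate in degrees with its confidence interval, and read any clear difference as a difference in how far the eyes moved.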